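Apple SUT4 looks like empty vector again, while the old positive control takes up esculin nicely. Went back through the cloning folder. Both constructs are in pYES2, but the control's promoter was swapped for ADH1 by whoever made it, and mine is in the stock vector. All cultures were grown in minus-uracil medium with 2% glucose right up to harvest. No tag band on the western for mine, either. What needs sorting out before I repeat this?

Your gene needs galactose induction. Stock pYES2 uses the GAL1 promoter, which glucose represses, while the control's ADH1 promoter stays on. That explains both the missing band and the missing uptake.

- Grow in minus-uracil medium with 2% raffinose, then transfer to 2% galactose at an OD600 of 0.4. If your strain can't use raffinose, pregrow in glucose and wash twice.
- Blot at 0, 4, 8 and 24 hours, and assay at the best time alongside induced empty vector. Warm samples at 37 °C, since boiling can aggregate transporters.
- If no band appears, check the tag's frame and that the strain is galactose inducible, or move the insert into the ADH1 vector.

If you get protein but no uptake, try 8 mM esculin at pH 5, since 1 mM can miss a low-affinity SUT4. This doesn't always work, so verify with matched vector and 20 mM sucrose competition. Then check localisation and try labelled sucrose, because SUT4 proteins are often vacuolar and some don't carry esculin.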